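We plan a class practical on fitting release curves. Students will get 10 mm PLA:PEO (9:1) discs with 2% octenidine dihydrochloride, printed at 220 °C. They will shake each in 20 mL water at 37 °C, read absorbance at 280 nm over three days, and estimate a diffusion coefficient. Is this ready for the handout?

Your fit assumes that the liquid readily takes up whatever leaves the solid, and that assumption rests on the compound's behaviour before manufacture. When manufacture makes a compound harder to dissolve, poor dissolution gets mistaken for slow transport.

Your printing temperature can do this to octenidine, possibly by driving off HCl, although it stays antimicrobial. Students should see less than 1% emerge, and would wrongly attribute that to diffusion through the polymer.

Revise the handout so that the medium can dissolve the heated drug with room to spare. Start with 20 g Tween 20 in 980 g water. Beforehand, heat some powder to mimic extrusion and printing, including five minutes at 220 °C, and confirm that 20 mL dissolves at least three discs' worth at 37 °C. Supply standards in Tween and drug-free discs as blanks. Keep water as a comparison, and have students fit the Tween data.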